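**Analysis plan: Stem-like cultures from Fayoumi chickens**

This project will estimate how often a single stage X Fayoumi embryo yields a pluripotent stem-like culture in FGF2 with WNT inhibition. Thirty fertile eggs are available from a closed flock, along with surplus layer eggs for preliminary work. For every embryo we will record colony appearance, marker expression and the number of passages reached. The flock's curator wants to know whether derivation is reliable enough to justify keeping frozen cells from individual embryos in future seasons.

**Main design decision.** All Fayoumi embryos will be plated on inactivated STO cells. Following mammalian convention and using primary mouse embryonic fibroblasts would probably lose about nine embryos in ten to differentiation, and we might wrongly blame the breed. On STO, we expect roughly three quarters to succeed with one WNT inhibitor and more with two. A second inhibitor offers no such rescue on primary fibroblasts. Because the supporting evidence is narrow, layer eggs will first be used to test our STO batch and inhibitor concentrations.

**Fixed procedure.**

1. We will expand STO in DMEM plus 10% fetal bovine serum, apply 10 µg/mL mitomycin C for two hours, wash, and freeze a supply for the entire project.
2. On the eve of dissection, we will thaw feeders onto 0.1% gelatin in 24-well plates.
3. Each well will receive one area pellucida, dissociated by gentle pipetting, with IWR-1, XAV-939 and 4 ng/mL FGF2.
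4. After two to three days of daily medium changes, we will treat colonies with Accutase for five to seven minutes and reseed on fresh STO in 12-well plates.

Higher FGF2 is excluded because it compromises passaging, and PD0325901 and CHIR-99021 because they suppress colony formation. Differentiation in most wells will trigger a review of the feeders.

**Primary endpoint.** Derivation efficiency is the number of embryos producing stem-like colonies divided by all embryos seeded, reported with an exact 95% confidence interval. Qualifying colonies must be flat, with large nuclei and conspicuous nucleoli. Differentiated wells remain in the denominator.

**Secondary endpoints.** We will measure POUV, SOX2 and NANOG relative to uncultured blastoderm, anticipating lower levels. We will also record SSEA-1 staining and whether embryoid bodies form ectoderm, mesoderm and endoderm.

**Interpretation.** Cultures will probably survive only several passages, so we will freeze early and measure recovery. High efficiency will not be presented as evidence of stable lines, germline contribution or the ability to rebuild the flock.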